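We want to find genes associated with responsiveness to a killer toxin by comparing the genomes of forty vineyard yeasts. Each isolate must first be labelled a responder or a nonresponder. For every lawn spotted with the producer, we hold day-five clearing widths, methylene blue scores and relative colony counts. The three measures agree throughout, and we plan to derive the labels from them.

Assign nonresponder labels only after longer incubation, microscopy of lawn cells and comparison with a toxin-cured producer. To see why, let K mean killing or inhibition and M mean shape change. A response is K or M. Each existing measure detects K, so three negatives leave M undetermined. An isolate forming a late, white, raised halo of viable, elongated cells therefore enters the wrong genome group. How often this happens is unknown. Determine M by checking whether the elongated-to-normal ratio exceeds that of distant lawn beside the producer, but not beside its cured derivative.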